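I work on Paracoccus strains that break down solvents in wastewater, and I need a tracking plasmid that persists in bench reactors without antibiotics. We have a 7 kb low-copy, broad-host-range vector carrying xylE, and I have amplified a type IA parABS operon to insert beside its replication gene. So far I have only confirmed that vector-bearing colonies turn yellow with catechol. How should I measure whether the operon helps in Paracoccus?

First check that Paracoccus rapidly loses the empty vector, since an already stable plasmid leaves no improvement to detect.

Then change the cloning plan. ParB can move several kilobases outward from parS and shut down the adjacent replication gene, making a useful operon appear inactive. Fence it in with DNA-bound LacI. Assemble a strong symmetric lac operator, the entire operon with its promoter and accessory genes, parS, and a second operator. The origin, replication gene, resistance marker and xylE belong outside that fence.

Put lacIq on the same plasmid and avoid lac inducers. Operators without enough repressor offer little protection, and supplying it can decide whether a small minority or most of the cells retain the plasmid.

This approach has limited support, from E. coli, so verify LacI expression in your host. Run four constructs, with and without the operon and with and without lacIq, in three cultures each. After 0, 20 and 40 generations, score yellow colonies as a fraction of all colonies on nonselective agar. Confirm by replica plating and compare copy numbers by qPCR. A benefit requiring lacIq points to interference from spreading.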